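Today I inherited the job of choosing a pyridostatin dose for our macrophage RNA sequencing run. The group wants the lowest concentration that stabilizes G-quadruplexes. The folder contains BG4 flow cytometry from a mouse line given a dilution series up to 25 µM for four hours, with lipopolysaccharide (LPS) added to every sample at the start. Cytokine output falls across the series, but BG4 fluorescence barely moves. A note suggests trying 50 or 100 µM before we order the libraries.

I cannot choose a dose from this curve. All these cells had LPS from the outset, which can flatten the BG4 response to pyridostatin while leaving cytokine suppression intact. Chasing fluorescence upward could mean sequencing dying cells, since doses above roughly 25 µM can become toxic with LPS.

What I need most is the same titration in unstimulated cells. I will treat for four hours, stain with BG4, measure the signal per nucleus, and divide each dose's mean by the mean for vehicle alone. After three independent repeats, my candidate will be the lowest dose reliably above one. It must also preserve viability in a separate test with LPS.

I will carry LPS-treated samples in parallel, because the evidence for this masking is confined to one line and I want to see whether it explains our curve. If the unstimulated series is also flat, I will check the stock and antibody.

My recommendation will say that the chosen dose stabilizes quadruplexes in resting cells, without promising that they remain elevated in the co-treated sequencing samples.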